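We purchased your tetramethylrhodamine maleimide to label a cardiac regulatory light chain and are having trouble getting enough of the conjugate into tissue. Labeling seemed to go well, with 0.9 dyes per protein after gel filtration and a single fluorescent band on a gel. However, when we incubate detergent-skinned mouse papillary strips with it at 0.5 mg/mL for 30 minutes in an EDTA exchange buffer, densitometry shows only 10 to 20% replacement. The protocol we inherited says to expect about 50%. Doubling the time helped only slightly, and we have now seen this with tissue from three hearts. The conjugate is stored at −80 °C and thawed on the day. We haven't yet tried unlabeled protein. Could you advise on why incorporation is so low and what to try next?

My best bet is that the exchange is too cold, since cardiac light chains swap poorly at room temperature. Try 30 minutes at a measured 30 °C, then 37 °C if needed.

Next, suspect residual magnesium, which holds the native chain on. Prewash twice in ATP-free buffer with 10 to 20 mM EDTA. Poor penetration gives a bright rim in cross-section and calls for well-skinned strips under 200 µm thick. Also spin the thawed conjugate and recheck its concentration.

Run unlabeled protein alongside, using a gel that resolves it from native chain. If it exchanges better, move the labeling site. If both stay low, try 1 to 2 mg/mL or pre-extraction with CDTA and Triton.

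Afterward, restore magnesium and troponin C, which EDTA strips, and check force recovery.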